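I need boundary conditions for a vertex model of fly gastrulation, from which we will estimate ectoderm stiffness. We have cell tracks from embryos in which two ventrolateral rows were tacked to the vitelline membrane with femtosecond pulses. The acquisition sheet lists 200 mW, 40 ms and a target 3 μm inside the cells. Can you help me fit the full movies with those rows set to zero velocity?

Those rows probably did not stay fixed. Pulses focused 2–5 μm under the tissue surface give a hold that fails after initial resistance, whereas attachment throughout invagination requires focusing at the tissue–membrane interface. Forcing detached cells to stand still would bias your stiffness estimate.

Make a kymograph across each row and find when ventral motion resumes, treating left and right separately. Impose zero velocity only up to that frame, then free the row or stop fitting. No calibration converts depth into release time, so read it from each movie. For permanent boundaries, record new embryos targeted at the interface.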